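How much can you learn from seeing only how something ends? Microbiologists who inspect bacteria minutes after adding acid can pick the wrong acid sensor, possibly because they have acidified the entire chamber. Filming the first seconds near a tiny source points to two other sensors, which must both be removed before the cells stop fleeing.

Cell biologists face a related puzzle with annexin A2, a surface protein that two enzymes snip at nearly the same place. Stop one enzyme and the other goes on making a lookalike fragment, so the first seems to have been doing nothing.

The mechanisms differ, but each system has an understudy whose performance hides an absence.

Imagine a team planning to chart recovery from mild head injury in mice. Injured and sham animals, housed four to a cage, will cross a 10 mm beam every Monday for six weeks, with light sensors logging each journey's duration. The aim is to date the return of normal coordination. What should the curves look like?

The sensors see only the ending, and walking has an understudy of its own. A mouse can clasp the beam and crawl, sometimes at ordinary speed, producing a time as deceptive as that second fragment. The curves could therefore meet before balance recovers, or never separate. For injured mice this is a suspicion, as even results in mutants vary from lab to lab.

The team should film from the side and, without knowing the groups, log every attempt as a walk, crawl or fail. Beams of 12, 10, 8 and 6 mm would allow for deficits that show only at middling widths or the slimmest. Each week, they should compare how often each mouse walks before interpreting times and slips, and check on each beam whether crawlers really keep up.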